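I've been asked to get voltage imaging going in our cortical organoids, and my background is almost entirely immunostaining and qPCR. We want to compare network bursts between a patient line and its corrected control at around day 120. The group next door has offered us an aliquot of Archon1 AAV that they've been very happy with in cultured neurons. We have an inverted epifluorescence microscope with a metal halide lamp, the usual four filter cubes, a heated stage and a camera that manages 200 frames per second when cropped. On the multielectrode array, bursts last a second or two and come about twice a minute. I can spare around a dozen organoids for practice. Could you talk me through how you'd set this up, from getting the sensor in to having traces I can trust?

I'd use calcium imaging, which suits bursts this slow. Archon1 is very dim and generally needs a red laser, so your lamp is unlikely to suffice. Although it is stable in single cells, its baseline in lamp-lit slices can fade by more than the signal within seconds. Organoids may do the same, so if you try the aliquot, check the baseline between bursts first. If voltage is essential, try ArcLight or ASAP3 through your GFP cube at 100 to 200 frames per second, expecting much smaller signals than with calcium.

1. Around day 95, transduce with AAV1 or AAV9 carrying synapsin-driven GCaMP6s. Try 10^9, 10^10 and 10^11 genomes on three organoids each, overnight in 200 µL, then top up. Keep three untransduced.
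2. Allow three weeks, and move to BrainPhys for the last two. If labeling fails, load 5 µM Cal-520 AM for an hour.
3. Anchor each organoid in a glass-bottomed dish at 37°C, with CO2 or HEPES buffering, and let it settle for 20 minutes.
4. Record for ten minutes at 10x and 20 frames per second, using the dimmest workable light.
5. Subtract background, calculate ΔF/F against a rolling baseline, and measure burst rate and synchrony. Calcium decay inflates durations, so take those from the array.
6. Check that rates roughly match the array, that 1 µM TTX abolishes bursts, and that untransduced organoids show none.

For the comparison, aim for six to eight organoids per line from each of three differentiations. Analyze blind, with organoids as replicates and batch in the model.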